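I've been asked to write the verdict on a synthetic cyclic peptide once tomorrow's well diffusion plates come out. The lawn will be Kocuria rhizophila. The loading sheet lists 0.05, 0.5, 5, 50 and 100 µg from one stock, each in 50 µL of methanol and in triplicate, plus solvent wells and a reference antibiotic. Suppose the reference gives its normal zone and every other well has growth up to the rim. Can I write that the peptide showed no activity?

My worry with a blank would be overloading. One cyclic peptide is known to inhibit at a low dose and, for unexplained reasons, give nothing at ten times its best dose. If I had only the 50 and 100 µg wells, I would need dilutions before answering.

But this sheet already runs down to 0.05 µg, covering more than three orders of magnitude, and the reference would show that the lawn responds. There would be no decline to map. The ordinary reading stands, so I'll write, "No activity at the tested doses, 0.05 to 100 µg per well, in this assay."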